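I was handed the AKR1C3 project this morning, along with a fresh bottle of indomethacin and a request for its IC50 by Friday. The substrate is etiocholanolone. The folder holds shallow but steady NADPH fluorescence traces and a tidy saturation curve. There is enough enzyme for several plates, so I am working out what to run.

That tidy curve tempts me to reuse the assay, but it was obtained without drug. Low substrate and inhibition will flatten the slopes further, and indomethacin quenches NADPH. My blanks could fall faster than my reactions, leaving negative activities. Separate NADPH calibrations would merely rescale those negatives. Extra enzyme is little help, since 1 µM already approaches a micromolar IC50.

I need to measure 5β-androstane-3α,17β-diol, which has essentially no background. I'll run triplicates with 1 µM enzyme, 12 µM NADPH, 7 µM substrate and 0.1–100 µM drug at pH 7.4 and 37 °C, alongside solvent controls and drug-containing blanks. After about 1000 seconds, assuming my pilot shows linearity, I'll stop them with cold acetonitrile. Then I'll add methyltestosterone as internal standard, extract, silylate and run GC-MS against authentic diol.

Provided the blanks are product-free, I'll fit percent of control to 100/[1 + ([I]/IC50)^h], letting the slope h vary. The evidence behind this choice is narrow, so I'll also log fluorescence during incubation for comparison.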